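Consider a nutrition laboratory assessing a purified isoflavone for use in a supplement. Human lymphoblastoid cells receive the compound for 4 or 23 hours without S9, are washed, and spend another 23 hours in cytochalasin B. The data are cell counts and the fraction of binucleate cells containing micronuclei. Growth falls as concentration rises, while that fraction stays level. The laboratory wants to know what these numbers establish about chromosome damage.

A micronucleus arises when chromosomal material is left behind at mitosis. Suppose the compound causes this only in cells that approach or undergo division in its presence. Let f be the share of scored cells with that history, b the background frequency, and d the added risk. The observed frequency is then roughly b + f × d.

A level response therefore means that either d or f is small. Arrest lowers f while also reducing growth, so reaching the toxicity target cannot separate these cases. Recovery supplies divisions, but they are unexposed. Raising f requires more time in the compound.

It follows that the laboratory should add a 48-hour exposure, wash, and harvest after 23 hours in 4.5 µg/mL cytochalasin B. Both shorter arms should run alongside, each arm having matched controls and its own top concentration near 50% relative population doubling. Only if all three are valid and negative is the compound negative without S9.

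This model is unproven, and 48 hours is borrowed from limited experience with oestradiol. Cell cycle profiles at washout will show whether arrest remains a concern.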